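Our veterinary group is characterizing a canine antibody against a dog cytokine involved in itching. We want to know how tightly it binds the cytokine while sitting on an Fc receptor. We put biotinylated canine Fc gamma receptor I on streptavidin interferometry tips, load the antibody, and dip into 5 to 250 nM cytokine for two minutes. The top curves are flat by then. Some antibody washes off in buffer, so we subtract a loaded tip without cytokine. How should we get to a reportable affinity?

Begin by finding out whether those curves stay flat. Your subtraction assumes that the receptor holds free and cytokine-bound antibody equally well. For some antibodies, antigen binding hastens release, so incoming cytokine and outgoing complexes can briefly balance and imitate equilibrium. The cytokine-free tip misses this, whether you subtract it or normalize to it. Because the antibody is much heavier than the cytokine, modest losses can matter.

1. Load three receptor tips to the same level. Assign them to 250 nM cytokine, an unrelated protein, and buffer. Prepare a fourth with an unrelated antibody that binds the receptor, and assign it to cytokine.
2. Record far past the flat region. Five to ten minutes can be enough on Fc receptors, whereas protein A can need two hours.
3. Compare the raw slopes. A steeper fall than in buffer, seen only with your antibody and its cytokine, points to induced release. A trace that ends below the reference is strong evidence, but one that ends above it may still be affected.
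4. Couple the antibody directly to amine-reactive tips and repeat the concentration series. If you found release, report this affinity, stating that it was measured without receptor, and describe the release separately. Shorter dips in less cytokine would reduce the error but might stop short of equilibrium.
5. If there is no extra loss and both surfaces give similar shapes and constants, use your existing subtraction and fit normally.

To compare affected runs, you can approximate the corrected signal as S(t) = [1 − exp(−(kon·C + koff)t)] × [Rm − L(1 − exp(−kloss·t)) + D(t)]. C is cytokine concentration, Rm is the loss-free amplitude, L is the antibody loading signal, kloss is the rate at which complexes leave, and D is the drop in the reference. Hold koff at its covalent value. The answers shift with starting values, so do not report them as your affinity.

Evidence for this effect on Fc receptors is sparse and its mechanism is unproven. Only your own controls can show whether this canine pair is affected.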